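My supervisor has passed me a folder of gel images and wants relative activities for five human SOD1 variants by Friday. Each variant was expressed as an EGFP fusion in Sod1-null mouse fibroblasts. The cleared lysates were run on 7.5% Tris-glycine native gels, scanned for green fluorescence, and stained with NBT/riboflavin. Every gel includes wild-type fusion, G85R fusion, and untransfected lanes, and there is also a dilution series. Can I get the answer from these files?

My first question is what else could clear the stain where the fusions sit. Ordinary mouse cells contain their own SOD1, and on this gel it is too poorly resolved from SOD1-EGFP to allow accurate measurement. With such cells, I would request tdTomato fusions and leave EGFP to imaging and denaturing blots. But these fibroblasts are Sod1-null. They make no endogenous SOD1, so that reason for recloning is absent and the existing images are suitable.

I will go ahead with the standard calculation. After aligning each pair of images, I will look over the negative controls as usual and use the dilution series to confirm that both readouts are in range. I will mark the fusion monomers, dimers, and oligomers, keeping the same set for every variant. Each lane's value will be its clearing, minus background, over the corresponding green signal, expressed as a fraction of that gel's wild-type value.

Friday's table will list activity per soluble fusion, with dimer fraction in a separate column and a note that copper loading affects the result.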